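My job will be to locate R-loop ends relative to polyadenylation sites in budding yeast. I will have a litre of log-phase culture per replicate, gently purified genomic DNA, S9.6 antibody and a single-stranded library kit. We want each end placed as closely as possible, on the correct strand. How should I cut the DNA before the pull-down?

Low input is the usual anxiety with immunoprecipitation, but a litre of yeast supplies ample DNA. The harder demand is that one reaction must cut right up to an object and then stop. Stopping early inflates the object, while carrying on erodes it and reduces what can be collected.

My object is the hybrid. Restriction fragments could carry its apparent end past a polyadenylation site and suggest readthrough. S1 recognizes structure, yet gives displaced boundaries and poorer strand-specific maps in the Arabidopsis method, perhaps because it fails to spare hybrids. I have no reason to trust it more in yeast.

I will choose mung bean nuclease, which clears the displaced strand and cleaves the junction but leaves hybrids recoverable. The plant dose is 5 U in 100 µl overnight at 37 °C, so I will bracket that and keep the dose that tightens edges without losing known peaks. After extraction, sonication to about 250 bp and capture, I will call ends where read starts accumulate.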